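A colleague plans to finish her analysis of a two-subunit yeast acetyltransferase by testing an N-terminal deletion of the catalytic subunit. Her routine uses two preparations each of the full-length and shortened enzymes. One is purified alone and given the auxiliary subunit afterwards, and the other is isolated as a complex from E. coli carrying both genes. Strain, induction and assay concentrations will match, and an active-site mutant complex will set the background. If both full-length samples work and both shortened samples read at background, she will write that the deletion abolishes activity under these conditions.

Her conclusion would be justified. The thing to check in a claim like this is whether the inactive truncation has only ever met its partner after purification. The ExoS catalytic domain without its tail is the known warning: it binds 14-3-3β and is inactive after mixing, although it is active when the two are co-expressed. Successful mixing with the untruncated enzyme does not expose that error.

This plan already includes the relevant test. One of her shortened samples is made in the same cells as the auxiliary subunit and purified with it. If that complex is inactive too, the finding does not rest on mixing alone. Activity from both full-length samples would show that each route can deliver working enzyme and that the assay detects it.

Her wording also fits the evidence, since it describes the effect of the deletion under the tested conditions without assigning a mechanism. No additional preparation is called for. She should describe both routes in the methods and, given those readings, submit the sentence as drafted.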